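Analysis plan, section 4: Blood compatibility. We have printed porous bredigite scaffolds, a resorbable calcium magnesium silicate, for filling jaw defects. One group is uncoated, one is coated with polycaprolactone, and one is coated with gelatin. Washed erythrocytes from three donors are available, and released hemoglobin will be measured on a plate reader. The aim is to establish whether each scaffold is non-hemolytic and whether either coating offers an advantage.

Hemolysis will be measured at 1 and 24 hours, with 24 hours as the primary comparison. Dissolving ceramics keep changing their medium, so groups that tie near zero early may differ by tens of percentage points a day later.

Each donor, group and time will have separate triplicate tubes at 37 °C, with constant scaffold mass, volume and buffer. Because cells age and scaffolds shed particles, each time will have its own saline negative, water-lysed positive and cell-free scaffold blanks. After two spins, A will be supernatant absorbance at 541 nm minus that at 700 nm, less the matching blank. Percent hemolysis will be 100 × (A_sample − A_negative)/(A_positive − A_negative).

Both times will be reported against the conventional limits (non-hemolytic below 2%, hemolytic above 5%), noting that these were set for short tests. No scaffold will be cleared, nor any coating judged ineffective, on early data alone. Evidence for delayed lysis is limited and closed tubes probably exaggerate it, so a high late value will prompt follow-up without establishing harm in vivo.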